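A hasty reader of a cortical tracing experiment takes every unlabelled neuron for one that projects within the forebrain. Yet small injections aimed at the other class, which projects to lower regions, miss the earliest-born cohort, and the inferred birth order can flip. In general, a method that skips a coherent subgroup hands all of that subgroup's properties to the wrong category.

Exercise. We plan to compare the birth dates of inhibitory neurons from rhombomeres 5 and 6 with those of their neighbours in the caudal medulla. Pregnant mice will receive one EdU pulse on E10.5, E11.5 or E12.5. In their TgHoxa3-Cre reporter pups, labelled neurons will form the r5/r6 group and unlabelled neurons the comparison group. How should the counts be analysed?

Solution. Examine the grouping before choosing a test. The driver corresponds to the injection, and the comparison group to the class defined by elimination. The skipped subgroup is caudal r6, which TgHoxa3-Cre fails to recombine although it covers r5 and rostral r6. Any neurons from there will be counted as neighbours. If they share the timing of other r6 neurons, a real difference will shrink; if they have their own schedule, it will be attributed to other segments.

No statistical model can recover an origin that was never marked. Define the groups with MafB-Cre, which covers the whole of r6, and run TgHoxa3-Cre and Egr2-Cre (r3 and r5) in parallel crosses to the same reporter. Verify the three domains at about E11.5, and check for late Cre expression in the neurons. Then compare EdU-positive fractions for each pulse day, with litters as replicates. Use Egr2-Cre to identify the r5 contribution, its difference from TgHoxa3-Cre to estimate rostral r6, and the excess with MafB-Cre to estimate caudal r6.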